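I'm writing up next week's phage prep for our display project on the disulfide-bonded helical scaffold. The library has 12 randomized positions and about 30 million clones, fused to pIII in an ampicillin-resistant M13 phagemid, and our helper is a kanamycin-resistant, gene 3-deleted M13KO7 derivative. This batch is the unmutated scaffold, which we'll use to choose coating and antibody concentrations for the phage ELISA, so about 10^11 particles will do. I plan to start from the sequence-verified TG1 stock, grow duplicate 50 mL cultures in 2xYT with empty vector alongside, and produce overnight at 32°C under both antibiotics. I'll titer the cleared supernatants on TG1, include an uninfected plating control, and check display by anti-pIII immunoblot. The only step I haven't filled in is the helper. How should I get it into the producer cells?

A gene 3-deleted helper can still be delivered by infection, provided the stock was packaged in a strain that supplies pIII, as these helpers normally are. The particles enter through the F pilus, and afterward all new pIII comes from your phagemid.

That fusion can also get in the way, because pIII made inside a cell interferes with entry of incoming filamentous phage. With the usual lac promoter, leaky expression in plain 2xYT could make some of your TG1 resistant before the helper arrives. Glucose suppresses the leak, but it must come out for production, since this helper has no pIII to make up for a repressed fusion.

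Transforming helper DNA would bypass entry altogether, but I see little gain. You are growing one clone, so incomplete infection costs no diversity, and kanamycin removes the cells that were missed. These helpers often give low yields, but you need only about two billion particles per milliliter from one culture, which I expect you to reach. Is there anything in these cultures that could push the yield far below that? There might be if you were packaging the library. Randomizing 12 positions in a disulfide-bonded domain could create variants that misfold and harm their hosts, so a good yield next week will not establish how the library behaves. This batch, however, contains only the unmutated scaffold from a sequence-verified stock. Those variants are absent, and I see no reason to depart from the usual method.

Grow the TG1 at 37°C in 2xYT with ampicillin and 2% glucose to an OD600 of about 0.5. Add 10 to 20 infectious helper particles per cell, leave the cultures at 37°C for 30 minutes without shaking, then shake for another 30 to 45 minutes so that kanamycin resistance can develop. Pellet the cells, resuspend each culture in 50 mL of glucose-free 2xYT with both antibiotics, and produce overnight at 32°C. Then titer and blot as you planned.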